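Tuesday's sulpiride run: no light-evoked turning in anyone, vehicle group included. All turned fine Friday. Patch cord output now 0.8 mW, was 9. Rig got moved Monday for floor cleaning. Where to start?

Start with the light path. Losing over 90% of your power explains the missing turning, and the move probably knocked the coupling out of alignment or damaged a fibre.

First confirm that the meter wavelength and driver settings match Friday's, and measure with continuous light, since pulsing at a 10% duty cycle would give almost this reading. Then, wearing laser goggles:

1. Clean and reseat every connector with the source off. An FC key sitting outside its slot can feel tight while losing most of the light.
2. Swap in a good patch cord. If power returns, replace the old one.
3. Bypass the rotary joint, if you have one, and test the cord feeding it. Replace whichever part loses the light.
4. Measure at the source. Normal power there but little through a good cord means the coupler needs realigning. If the source is weak, check its power supply and modulation cable, then borrow another while it is serviced.

Once you have 9 mW at the old settings, confirm turning in one or two of Friday's responders without drug. Log Tuesday as an equipment failure and repeat after your usual washout, noting the extra sulpiride exposure. Measuring power before anyone is injected will save you a run next time the rig moves.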